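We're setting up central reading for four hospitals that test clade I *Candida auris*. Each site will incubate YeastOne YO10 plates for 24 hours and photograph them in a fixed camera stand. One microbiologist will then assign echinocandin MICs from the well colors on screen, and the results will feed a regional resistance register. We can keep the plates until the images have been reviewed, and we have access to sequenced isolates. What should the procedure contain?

Scoring those photographs by color alone would probably fill your register with false caspofungin resistance. On plates read by eye, about a third of clade I isolates with normal *FKS1* turn that entire row pink, implying an MIC above 8 mg/L despite low reference values. Expect a camera to capture the same thing. Mutants also give solid pink rows, so these need sorting. Paradoxical growth might explain the false ones, but that is unproven, and the procedure doesn't depend on it.

1. When caspofungin changes color, use the first purple or blue well, even if pink reappears higher up.
2. When the row is solid pink, disregard color. Record the lowest concentration that reduces growth by roughly half compared with the drug-free well. Have the site inspect the plate if the image doesn't show growth clearly. This corrects most false calls, but it is subjective and off-label, so log the endpoint.
3. On every plate, score anidulafungin and micafungin by color, even when solid pink. Flag a possible mutant if either exceeds 0.25 mg/L. Both caspofungin endpoints can miss resistance.
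4. For a solid pink row with a growth MIC of 0.5 mg/L or lower and no flag, enter the growth MIC. With undiminished growth and high MICs for the other two drugs, enter resistance.
5. Consider gradient strips or *FKS1* sequencing for conflicting results, anidulafungin or micafungin at 0.5 mg/L, earlier echinocandin treatment, or a patient who isn't responding.

These steps aren't established across sites or on photographs. Before launch, have two blinded readers apply them to sequenced wild types and mutants from each site's setup, including solid pink examples of both. This tests your workflow without revealing the cause of the color. If both readers clear most solid pink wild types and flag every mutant, go live. Otherwise, refer solid pink isolates for confirmatory testing.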